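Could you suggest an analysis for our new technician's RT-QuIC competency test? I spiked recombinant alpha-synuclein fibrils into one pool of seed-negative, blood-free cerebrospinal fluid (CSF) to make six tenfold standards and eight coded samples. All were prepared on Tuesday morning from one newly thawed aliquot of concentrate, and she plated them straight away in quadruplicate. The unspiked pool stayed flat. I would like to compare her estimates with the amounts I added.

An ordinary standard curve will do this job.

Lag calibration becomes unreliable when standards and samples differ in diluent or freezing history. Fibrils frozen as water dilutions can start seeding much earlier, most noticeably at low doses and increasingly from one cycle to five, whereas those in CSF show no obvious change. CSF can also promote or suppress seeding, with laboratories differing on the direction. Work across donors therefore needs spikes into several donors' fluid and yields approximate quantities.

Your tubes all contain the same pool and went directly from dilution to plate. Whatever that pool does to seeding is already built into the curve, and the concentrate's thaw is common to every tube. You can proceed as follows.

1. Keep the codes sealed while scoring. For each well, take the last reading before fluorescence departs from baseline as the lag.
2. Plot the standards' lags against log10(concentration), and select the range that is approximately straight. List wells that never rose separately, without treating the end of the run as their lag.
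3. Fit lag = a − b × log10(concentration) over that range, and inspect the residuals for curvature.
4. Average the four lags for each coded sample, and calculate concentration = 10^((a − mean lag)/b). Report anything outside the fitted range as above or below it.
5. Divide the standard deviation of each sample's lags by b to express well-to-well precision in log10 units.
6. Set the pass limits from your laboratory's usual precision, then open the codes and calculate log10(estimated/added) for each sample. Zero is perfect agreement, and 0.3 in either direction is about twofold.
7. Summarise the eight values by their mean, which shows bias, and their spread, which shows consistency.

Your flat unspiked wells supply the negative control, so the plate you have is enough to assess her.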